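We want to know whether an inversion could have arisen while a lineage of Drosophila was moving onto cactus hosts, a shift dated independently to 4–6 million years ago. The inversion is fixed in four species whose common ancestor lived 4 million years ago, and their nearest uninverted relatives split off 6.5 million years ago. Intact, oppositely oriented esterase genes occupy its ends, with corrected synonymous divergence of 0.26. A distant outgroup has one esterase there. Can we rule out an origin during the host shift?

The answer depends on which event started the esterases diverging.

1. Suppose a gene duplicated T million years ago. Each copy accumulates neutral substitutions at rate r, so their divergence is K = 2rT. With r about 0.011 per site per million years, T = 0.26/0.022, or about 12 million years. Taken as the inversion's age, this would exclude the host shift.

2. Let the inversion's actual age be I. If repair of staggered breaks copied the gene while inverting the segment, T = I.

3. If the gene instead duplicated in tandem, and an inversion separated the copies after a wait W, then T = I + W. This also leaves opposed copies at the two ends. An outgroup that branched before duplication has one copy in either case. Breaks between duplicates are not rare enough to assume that W is zero.

4. Divergence therefore tells us only that I is at most about T. There is no established correction for W, so we need separate information.

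5. Inheritance supplies it. The inversion was present in the ancestor of all four carriers but is missing from their nearest relatives. It belongs on the connecting branch, 4–6.5 million years ago.

6. Check which history the sequence supports. Align both ends, including noncoding DNA, with the uninverted region. Staggered breaks copy arbitrary stretches, often including spacer and gene fragments, so two intact esterases raise suspicion of prior duplication. Place that duplication on a gene tree with neighboring and outgroup esterases. Adjacent copies in the closest uninverted relatives would strongly support it.

7. Compare T, with its uncertainty, to the branch interval. If it remains clearly older, report the duplication separately and test the ecological hypothesis against the interval.

That interval overlaps the host shift, so an origin during the shift cannot be ruled out. Overlap does not establish a causal connection, and ancestral polymorphism could make the inversion older than its branch.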